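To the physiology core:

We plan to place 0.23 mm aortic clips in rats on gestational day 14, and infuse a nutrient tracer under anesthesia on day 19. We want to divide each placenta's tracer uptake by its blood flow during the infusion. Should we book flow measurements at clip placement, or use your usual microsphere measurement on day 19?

From the core:

A single reading days after an intervention can miss a deep dip that has since been partly repaired. That matters when the reading is used to describe the original insult. Your clip initially removes about 85% of distal aortic flow, well beyond the oft-quoted 40%, which calls for a gap nearer 0.43 mm. Later tissue deficits are milder, probably through compensation.

Your denominator, however, is the blood reaching each placenta while the tracer circulates. However much flow has returned by then, it belongs in that number. Book the usual day 19 measurement, give the microspheres during the infusion, and divide each placenta's uptake by its own flow.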